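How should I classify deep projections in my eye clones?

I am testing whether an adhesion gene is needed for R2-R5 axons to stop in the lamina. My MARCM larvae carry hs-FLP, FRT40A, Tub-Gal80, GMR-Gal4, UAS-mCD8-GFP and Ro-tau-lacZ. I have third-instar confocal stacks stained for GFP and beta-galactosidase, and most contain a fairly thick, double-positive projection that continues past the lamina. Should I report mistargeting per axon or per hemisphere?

Either figure would probably report a normal nerve as a targeting defect. Bolwig's nerve, which serves the larval eye, expresses GFP in this system in spite of Tub-Gal80. It also carries the Ro-tau-lacZ label and runs beyond the lamina. Including it gives you one spurious projection in each hemisphere, which can overwhelm the real signal from sparse clones.

Rescore in this order.

1. Dissect larvae with the complete genotype that have had no heat shock. Where there are no clones, expect a single green bundle through the stalk and no green retinal growth cones in the lamina or medulla. GFP-negative animals cannot substitute, because they show only autofluorescence.
2. Locate the nerve before scoring each stack, and omit it from every tally. It starts near the mouth hooks, crosses the eye-antennal disc without having cell bodies there, and follows the stalk to the larval optic neuropil. If you cannot find it, check for dissection damage, inadequate imaging depth, or loss of the driver or reporter.
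3. Accept an axon only when you can follow it back to a GFP-positive cell body in the disc. This requires sparse clones and stacks covering the whole disc, stalk and lobe.
4. Identify the accepted cells with markers, using Ro-tau-lacZ for R2-R5 and nuclear Senseless for R8. Double labeling of an untraced bundle does not establish mistargeting.
5. Apply identical rules to wild-type clones and compare the fractions of R2-R5 axons that overshoot. A few near the nerve reach the medulla even in normal animals.
6. Verify that samples with no green disc cells now score zero. Suspect absent Gal80 if the whole photoreceptor field is green, but keep samples in which only the nerve is.

Support for the nerve's escape from repression is limited and qualitative, and the mechanism is untested. Repeat step 1 whenever you change driver, Gal80 insertion or stage.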